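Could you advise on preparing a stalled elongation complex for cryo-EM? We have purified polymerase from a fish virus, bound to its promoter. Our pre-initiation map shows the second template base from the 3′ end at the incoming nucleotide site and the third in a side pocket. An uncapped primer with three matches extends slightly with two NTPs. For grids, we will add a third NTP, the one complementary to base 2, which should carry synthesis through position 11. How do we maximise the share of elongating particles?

The overlap will probably matter more than incubation time. Your primer's third match targets a sequestered base, so it hinders seating despite looking more stable. The NTP you plan to add may occupy the incoming site and exclude the primer, leaving you imaging complexes that never started. Evidence for this mechanism is indirect, so run a gel before freezing anything.

1. Make the same primer without its final base, so that it ends opposite base 2.

2. Compare both primers in your two-NTP mix, the intended grid mix, and all four NTPs. Keep the one whose product persists and lengthens.

3. Using labelled NTP, include unprimed and dinucleotide-primed reactions, with the dinucleotide matching bases 1 and 2. Dinucleotide extension establishes activity, while an empty unprimed lane does not exclude competition.

4. Verify the stall. With two matches, expect primer length + 11 − 2 nucleotides. Bands about two nucleotides longer suggest misincorporation.

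5. Run a time course at grid concentrations, and freeze when the correctly stalled band is strongest.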